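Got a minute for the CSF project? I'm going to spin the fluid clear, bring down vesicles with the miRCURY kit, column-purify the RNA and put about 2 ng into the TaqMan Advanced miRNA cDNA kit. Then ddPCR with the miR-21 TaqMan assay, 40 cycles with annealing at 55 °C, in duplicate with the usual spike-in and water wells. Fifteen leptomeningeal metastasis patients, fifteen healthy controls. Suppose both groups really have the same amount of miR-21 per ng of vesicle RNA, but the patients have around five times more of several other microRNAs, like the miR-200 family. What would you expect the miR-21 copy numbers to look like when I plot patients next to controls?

The Advanced kit adds a tail and adaptor to all the mature miRNAs and preamplifies them together, so specificity comes from the miR-21 primers and probe. With only 2 ng, could the patients' extra miRNAs get counted by mistake? They would have to both amplify and trigger that probe, and the miR-200 family has quite different sequences, so that's very unlikely even at 55 °C. Your input is also within the kit's range, and miR-21 is usually abundant. Since you're loading equal RNA masses, I'd expect two overlapping clouds with similar copy numbers, a patient-to-control ratio near one, and ordinary scatter between people.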